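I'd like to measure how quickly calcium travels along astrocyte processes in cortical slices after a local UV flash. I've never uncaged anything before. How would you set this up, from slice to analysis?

I'd load intact astrocytes with caged calcium as an AM ester, flash a small spot on a process, and measure onset time against distance. Whole-cell loading can slow the spread and make it look directional, probably because the pipette keeps supplying fresh cage, itself a calcium chelator. How much this matters in astrocytes is uncertain.

1. Cut 300 µm slices and recover them for 30 minutes at 34 °C.
2. Start with 20 µM each of NP-EGTA AM and Fluo-4 AM for 40 minutes, handling the cage under yellow light. Identify astrocytes with SR101. Astrocytic GCaMP6f, if available, shows processes better than Fluo-4. Neighboring cells will also contain the cage.
3. Rinse, then record at 32 to 34 °C, with 0.5 to 1 µM TTX to limit neuronal contributions.
4. Locate and size the UV spot beforehand on a thin film of caged fluorescein, and check that your objective transmits the wavelength.
5. Choose a process with 20 to 30 µm in focus. Image confocally at 20 Hz or faster, or scan a line along it, with five seconds of baseline.
6. Start with flashes of a few milliseconds and increase until responses are reliable. Leave two minutes between trials, and run cage-free controls for UV-evoked responses.
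7. Calculate background-subtracted ΔF/F in 2 µm segments, discarding flash frames. Fit half-rise time against path distance outside the spot, and invert the slope. Expect roughly 5 to 30 µm/s, and summarize by animal. Loading varies, so compare similar-sized responses.

Diffusion can mimic a wave. Steady speed and sustained amplitude suggest regeneration, whereas a fading signal with arrival time growing as distance squared suggests diffusion.

To recruit stores directly in one bright cell, patch with potassium gluconate containing 200 µM Fluo-4 salt, 100 to 200 µM caged IP3 and 25 µM Alexa 594. Omit EGTA, which suppresses spread. Target small somata, confirm passive currents and a resting potential near -80 mV, and fill for 15 to 20 minutes. Withdraw gently to limit washout, and check speeds against intact cells, since the dye also buffers calcium.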